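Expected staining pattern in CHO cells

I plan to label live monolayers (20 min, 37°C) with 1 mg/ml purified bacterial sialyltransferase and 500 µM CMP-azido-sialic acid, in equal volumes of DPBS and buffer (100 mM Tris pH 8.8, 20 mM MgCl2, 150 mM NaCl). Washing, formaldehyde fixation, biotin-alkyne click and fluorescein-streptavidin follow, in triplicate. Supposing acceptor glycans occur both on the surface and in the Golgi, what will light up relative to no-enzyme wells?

I start with what this kind of labelling relies on: the enzyme, donor and acceptor must meet. With soluble glycoproteins or permeabilised cells that is easy, but here an intact membrane excludes both the protein and the charged CMP-sugar. Twenty minutes of endocytosis could take some label into vesicles, but should deliver very little to the Golgi.

Could the mixture injure the cells enough to let the reagents in? After dilution I have 50 mM Tris and about 10 mM magnesium at roughly physiological osmolarity, and warming brings the pH down to roughly 8.4. To change the pattern, that would have to breach membranes across much of the monolayer, which is unlikely in 20 minutes. Neither a purified transferase nor the azido donor should be lytic, so I expect at most an occasional bright, damaged cell.

I also wonder whether donor breakdown could supply free azido-sialic acid for the cells' own Golgi enzymes. That route generally needs hours to build a useful signal, and it would operate in the no-enzyme wells too. Without a permeabilisation step, streptavidin will also have limited access to the interior.

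I therefore expect enzyme-dependent fluorescence on the plasma membrane, appearing as cell outlines in confocal sections or a sheen across each cell in widefield, with no distinct perinuclear Golgi patch. The no-enzyme wells should show only faint background. The Golgi acceptors stay dark because they are inaccessible, and to see them I would fix and permeabilise before adding the enzyme.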